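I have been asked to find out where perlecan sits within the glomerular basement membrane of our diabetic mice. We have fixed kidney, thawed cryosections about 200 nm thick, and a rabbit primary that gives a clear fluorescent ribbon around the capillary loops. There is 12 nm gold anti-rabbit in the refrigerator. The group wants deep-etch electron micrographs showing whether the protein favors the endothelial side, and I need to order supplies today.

I will put an unconjugated bridging antibody between the primary and the gold. That means ordering goat anti-rabbit IgG and 12 nm gold anti-goat. After blocking with IgG-free BSA, I will apply primary, bridge and gold, washing between them.

Our gold anti-rabbit could leave this membrane nearly bare despite the fluorescence, probably because bulky conjugates enter cross-linked matrix poorly, even in thin sections. Plain IgG may reach buried primaries and give the gold more accessible targets. The evidence is only qualitative, so I will label a neighboring section with two layers and compare.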